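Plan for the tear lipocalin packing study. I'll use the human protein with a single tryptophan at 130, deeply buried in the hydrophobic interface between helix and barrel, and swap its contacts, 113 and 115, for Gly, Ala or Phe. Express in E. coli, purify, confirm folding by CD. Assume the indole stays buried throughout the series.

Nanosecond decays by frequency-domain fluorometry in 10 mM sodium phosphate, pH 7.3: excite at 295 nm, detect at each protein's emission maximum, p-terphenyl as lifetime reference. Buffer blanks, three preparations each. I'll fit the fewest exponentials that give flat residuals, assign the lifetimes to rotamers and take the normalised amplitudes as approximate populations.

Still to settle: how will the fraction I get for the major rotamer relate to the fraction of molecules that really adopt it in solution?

Let's write down what an amplitude contains. It is the rotamer's population multiplied by its absorption at 295 nm, its radiative rate and the share of its emission at our detection wavelength. Rotamer lifetimes differ mainly through non-radiative quenching, which changes how fast the signal falls without changing its starting height. So we recover populations if those other factors are similar and the rotamers persist for several nanoseconds, as they should in a packed interface.

Could relaxation around the excited indole masquerade as another rotamer? It shifts the spectrum with time, adding a fast decay on the blue side and a rise on the red. To mislead us, it would need a sizeable nanosecond shift at our wavelength. But our indole stays buried in nonpolar surroundings, with little water to reorient, and we detect at the maximum, where a small shift barely changes intensity. That should be minor.

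Could one wavelength favour one rotamer? It would if one were buried and another exposed, with peaks tens of nanometres apart. With burial maintained, even in the glycine variants, their broad spectra should largely overlap. As a rough illustration, a 20% detection advantage turns a true 70% into 74%, which leaves our interpretation intact.

Could a rotamer be quenched too quickly for us to see? We would then normalise over the visible molecules only. A dark tenth would turn a true 70% into 78%. A much larger dark population would usually need a strong quencher, such as a disulfide, against the ring. Nothing described suggests that, and Gly, Ala and Phe introduce no such side chain.

We should therefore expect the major amplitude to approximate the real fraction in the major rotamer, roughly within five to ten percentage points, with no strong bias either way. We should use the normalised pre-exponential amplitudes as planned. If the software reports fractional intensities, we divide each by its lifetime and renormalise first.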